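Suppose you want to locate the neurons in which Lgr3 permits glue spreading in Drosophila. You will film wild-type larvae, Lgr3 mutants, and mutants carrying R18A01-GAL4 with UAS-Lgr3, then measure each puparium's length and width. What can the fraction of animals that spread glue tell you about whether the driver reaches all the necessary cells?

Measure each trait in driver-only animals and driver-free siblings, all with intact Lgr3, before interpreting that fraction. The reason follows from what a rescued larva must do to be counted.

It must regain enough receptor function, and it must also escape any harm from the driver. Let b be the normal spreading frequency, r the probability that function is restored, and d the probability that the driver blocks the behavior. In a simple model where these act independently, the observed fraction is

F = b × r × (1 − d).

Reading F/b as the degree of rescue assumes that d is zero. For R18A01, a piece of Lgr3's own regulatory DNA, that holds for shape but fails for spreading. Even perfect restoration would then give normal puparia with incomplete behavior.

Because F alone cannot separate r from d, you need driver-free siblings to supply b and driver-only animals to supply b × (1 − d).

Equal values would send you to cell coverage, dose and timing. When carriers fall short, as expected here, drop R18A01 and use the overlapping R48H10-GAL4, which rescues both traits completely.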